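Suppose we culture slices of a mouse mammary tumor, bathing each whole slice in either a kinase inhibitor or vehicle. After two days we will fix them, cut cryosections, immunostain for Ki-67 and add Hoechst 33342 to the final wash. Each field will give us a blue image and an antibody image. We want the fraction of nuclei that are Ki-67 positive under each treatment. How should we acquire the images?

Begin with the quantity we need:

Ki-67 fraction = Ki-67-positive nuclei / all nuclei.

The antibody supplies the numerator, and Hoechst supplies the denominator. That denominator is correct only if the dye reaches every nucleus, so uniform labeling is the goal.

Now ask whether buffer could erase any information. It does when Hoechst is applied to part of a live tumor slice to record where a reagent went. Once the fixed cryosections are hydrated, the dye spreads to all nuclei, so such a record has to be photographed while the sections are dry.

Our Hoechst first meets the tissue in the final wash, after sectioning. It holds no history from the culture, and we know each treatment from the well the slice came from. A dry image would contribute nothing.

The ordinary procedure follows. Rehydrate, immunostain, counterstain and mount. Acquire both channels together, keeping settings constant across treatments. Outline nuclei in the blue channel, score each for Ki-67, and calculate one fraction per slice for the comparison.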